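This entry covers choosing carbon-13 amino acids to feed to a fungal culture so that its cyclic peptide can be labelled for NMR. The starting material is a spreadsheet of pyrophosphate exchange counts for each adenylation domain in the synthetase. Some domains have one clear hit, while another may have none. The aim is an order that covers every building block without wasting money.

1. Hold the order if any domain is blank. Exchange requires reversal of adenylation and can miss working enzymes.
2. Rescreen that domain's full panel with ATP, magnesium and 150 mM hydroxylamine (pH 8, 30 °C, 16 hours), because trapping needs only forward activity.
3. Add acidic ferric chloride, spin and read at 540 nm against enzyme-free blanks. Colour beyond the no-amino-acid control indicates activation.
4. Verify the best hit by intact mass of the loaded carrier before ordering. Limit amino acid and ATP to about two equivalents, since repeated attachment can mask the single-residue shift.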